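Why would a DNA marker turn up in a plant that has lost the region containing it? The standard wheat deletion line 1AL6 keeps some such markers, possibly because they moved to another chromosome. Used alone, it gives wrong map positions, which independent lines expose. More generally, a positive result in one standard stock may depend on baggage that others don't carry.

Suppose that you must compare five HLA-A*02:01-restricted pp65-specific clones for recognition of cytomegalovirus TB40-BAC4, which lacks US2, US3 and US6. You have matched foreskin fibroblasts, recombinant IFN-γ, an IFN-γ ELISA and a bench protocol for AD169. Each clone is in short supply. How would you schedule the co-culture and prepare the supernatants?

Your only guide is again a single stock.

- **The standard:** AD169 matches 1AL6.
- **The baggage:** An unusually large pp65 load matches the retained DNA.
- **The misleading positive:** pp65 appears resistant to the evasion protein US11, probably because so much is presented early.
- **The cost:** With TB40-BAC4, which retains US11, five useful clones could all score as inactive.

Unlike the wrong map position, the AD169 response is valid for that strain, so keep it as a control. It cannot forecast TB40-BAC4, against which recognition can be at background when T cells are first added at 48 hours, even with IFN-γ pretreatment and three evasion genes missing.

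Results are not uniform across laboratories, and engineered effectors added at infection can respond. Pilot your most plentiful clone at 0, 24 and 48 hours, then change dose and effector separately, keeping one virus stock. Include uninfected and peptide-loaded targets. Assay TB40-BAC4 supernatants undiluted at first, save dilution series for positive controls, and commit the remaining cells only when a condition works.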